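A high-copy screen is meant to find genes that correct a yeast defect when present in excess. Sometimes, though, rescue depends on a foreign tail acquired during cloning. A detection tag on the same end can reproduce the effect, by an unknown mechanism, although the normal protein cannot rescue.

Microscopists test whether antibiotics gather the cell-wall building block lipid II into patches by attaching a dye to it. With the dye on its peptide stem, patches can fail to appear, probably through hindered binding or assembly, even when the attachment point seems unimportant.

In each case, a modest addition at an innocent-looking site changes the molecule's behaviour.

Worked case.

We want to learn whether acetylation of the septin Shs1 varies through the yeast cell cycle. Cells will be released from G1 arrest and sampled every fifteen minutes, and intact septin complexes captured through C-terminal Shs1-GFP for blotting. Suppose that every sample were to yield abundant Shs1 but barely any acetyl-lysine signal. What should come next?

Every time point depends on the same altered end, as the rescue does, and faint bands may be as misleading as missing patches. The parallels err in opposite directions, so they cannot predict this one. It is a particular fact about Shs1 that C-terminal GFP greatly lowers detectable acetylation. Any rise and fall could thus be buried in background. Triple HA apparently suppresses the signal too, and while the lipid's dye can move to its far end, N-terminal tags on Shs1 are untested.

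Repeat the time course with Shs1 untagged, recovering it through Cdc11-GFP. Preserve the complex by washing in 300 mM sodium acetate with 0.5% NP-40, and resolve Shs1 from its neighbour Cdc3 on a 7.5% gel. Verify the native band by mass spectrometry, then plot its acetyl signal divided by the Shs1 recovered at each time.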